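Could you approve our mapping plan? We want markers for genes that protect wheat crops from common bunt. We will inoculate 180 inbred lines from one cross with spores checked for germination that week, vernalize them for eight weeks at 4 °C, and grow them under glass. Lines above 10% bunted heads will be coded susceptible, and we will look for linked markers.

Most people would worry about dead spores, but your germination check covers that. My concern is that a trait wanted on farms is being scored in an artificial habitat, where organisms often lose protection. For instance, targocil stops staphylococci growing in broth, yet can fail in serum to curb the wall polymer that it targets, and nobody knows why.

Your indoor plants are the counterpart of those broth cultures. Carriers of a useful gene could be coded susceptible, and its locus could vanish from your map.

The plan needs changing, because the 10% cutoff belongs to the field. Some resistances that hold there fail after long chilling and greenhouse growth, probably because of the early cold. Sow the population and both parents outdoors in autumn, with the same spores and a susceptible check, in at least two randomized blocks for two seasons. Map from field incidence, and leave indoor-only failures unconfirmed instead of coding them susceptible.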